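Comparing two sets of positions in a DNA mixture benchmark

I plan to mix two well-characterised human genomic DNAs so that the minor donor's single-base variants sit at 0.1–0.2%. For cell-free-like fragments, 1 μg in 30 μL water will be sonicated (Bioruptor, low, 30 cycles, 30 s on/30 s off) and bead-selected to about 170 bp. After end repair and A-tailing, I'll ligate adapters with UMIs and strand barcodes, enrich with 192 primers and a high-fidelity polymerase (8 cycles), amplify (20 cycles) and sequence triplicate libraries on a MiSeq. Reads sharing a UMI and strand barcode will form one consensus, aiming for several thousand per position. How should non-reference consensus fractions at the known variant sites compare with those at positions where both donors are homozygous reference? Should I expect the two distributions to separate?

Expect the variant sites to have a clearly higher median, but do not expect clean separation. Most reference positions will be at or near zero, with a tail that probably reaches 0.1–0.2% and overlaps the true variants.

The main reason is that your consensus represents a single strand. It removes sequencing errors and most late PCR errors, but it preserves damage present before copying. Sonication in unbuffered water promotes guanine oxidation, and the resulting 8-oxoguanine pairs with adenine, giving G>T or C>A calls. Cytosine deamination adds C>T or G>A calls. When such a lesion is miscopied, the whole read family can agree on the wrong base, even with a high-fidelity polymerase.

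Small counts make this matter. At 4,000 consensuses per position, a true variant gives only about four to eight supporting counts, and at 0.1% roughly a quarter of sites will show two or fewer. If the background is roughly one error in 10,000, nearly 1% of reference positions will show three or more by chance. Across a panel of perhaps 20,000 bases, that is over a hundred positions, and damage-prone sites will be worse. The actual background has to come from your data, but overlap should be greatest for the damage-related substitutions and least for those at A:T pairs.

To improve separation, use the strand barcodes to require agreement between both strands of a molecule, accepting lower usable depth. Also trim fragment ends, because end repair can copy a lesion into the opposite strand and make it look like a duplex-supported variant. Shear in buffer containing EDTA, or use gentle enzymatic fragmentation. Finally, process the major donor alone in the same way, set thresholds for each substitution type, and compare the triplicates, since true variants should recur more consistently than random damage.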